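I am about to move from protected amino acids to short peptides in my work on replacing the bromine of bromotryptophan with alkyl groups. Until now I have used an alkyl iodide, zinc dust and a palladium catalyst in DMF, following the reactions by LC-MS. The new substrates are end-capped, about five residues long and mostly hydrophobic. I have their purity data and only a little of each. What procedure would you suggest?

Use 3:2 DMF/DMSO for any substrate that does not dissolve in DMF at your working concentration. Undissolved peptide is associated with low conversion and substantial debromination, which extra reagent or warmth seldom fixes. DMSO supplies the solubility and is compatible with Negishi coupling, but it serves better as the smaller share than on its own. The evidence for the exact ratio is slim, so compare 3:1 in miniature if supplies permit.

Degas the peptide in anhydrous solvent with argon for 30 minutes. Under argon, combine acid-activated, thoroughly dried zinc (4.4 equivalents) with Pd(amphos)2Cl2 (10 mol%), and follow with solvent, iodide (four equivalents) and peptide. Purge five minutes, close the vial and stir strongly for 24–48 hours at 40 °C. Then cool, centrifuge, purify by reversed-phase HPLC and verify by NMR.

Quantify the debrominated peptide apart from product at 220 nm, or vanishing bromide will flatter you. Be wary of methionine, which may leave you with mostly debrominated material, and remember that free termini and longer chains are untested.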